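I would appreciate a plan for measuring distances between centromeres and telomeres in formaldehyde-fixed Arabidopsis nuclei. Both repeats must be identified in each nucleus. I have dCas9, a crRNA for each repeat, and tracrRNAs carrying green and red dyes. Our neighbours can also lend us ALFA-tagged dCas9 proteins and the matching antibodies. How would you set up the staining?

A quick switch to antibody staining would show both repeats in the same colour, leaving you unable to say which distances run from centromere to telomere. Anti-ALFA reagents recognise the protein's tag regardless of its guide.

Extra tags are worthwhile when a single target needs more signal. At fixed Arabidopsis centromeres, six per terminus give about twice the relative signal of three per terminus with minibody and secondary antibody. You need two targets distinguished within one nucleus, however, and ordinary CRISPR-FISH does that.

Anneal the centromere crRNA to the green tracrRNA and the telomere crRNA to the red one, in separate tubes. Load each duplex onto dCas9 separately, then apply both complexes to the slide. Incubate, wash, post-fix and counterstain as usual. Include single-colour slides to check bleed-through, and align the channels with multicolour beads before measuring distances in three dimensions.

Use your own dCas9 with the two coloured tracrRNAs, and leave out both antibody incubations.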